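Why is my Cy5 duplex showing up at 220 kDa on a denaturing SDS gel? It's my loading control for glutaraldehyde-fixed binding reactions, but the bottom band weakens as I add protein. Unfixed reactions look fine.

Most likely your duplex is crosslinked to the protein, or trapped within a crosslinked oligomer. SDS releases DNA from unfixed complexes, but a short duplex can stay with a fixed one, even though glutaraldehyde reacts poorly with duplex DNA. Adding protein therefore moves more Cy5 out of the bottom band. The 220 kDa is only an apparent size, since crosslinking and DNA both alter migration.

To confirm, run fixed duplex alone beside a fixed binding reaction with and without proteinase K (0.2 mg/ml, 30 minutes at 50 °C, after quenching). The upper band should require protein and collapse to near the free probe on digestion. Nonspecific DNA can be retained too, so if you want to know whether it reflects specific binding, add a 100-fold excess of unlabelled specific or scrambled duplex before fixing. If it does, only the specific one should compete well.

Either way, the free duplex can't serve as your loading control, because the reaction consumes it. Quench with 100 mM Tris or glycine, then add an unrelated labelled oligo with the SDS sample buffer. For gels you've already run, total Cy5 per lane is a reasonable substitute, provided nothing is saturated or stuck in the wells.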